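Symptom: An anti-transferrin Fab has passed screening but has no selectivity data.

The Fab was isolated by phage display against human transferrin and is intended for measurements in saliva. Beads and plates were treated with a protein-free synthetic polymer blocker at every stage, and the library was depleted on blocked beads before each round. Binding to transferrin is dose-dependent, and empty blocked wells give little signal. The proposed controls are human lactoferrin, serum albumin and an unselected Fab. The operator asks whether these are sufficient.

Assessment: The proposed controls are appropriate. An extra one is needed when the blocking reagent contains a relative of the target, because clones that recognise the relative can survive depletion. For a transferrin selection, bovine serum would bring in bovine transferrin, and milk would bring in bovine lactoferrin. This selection used a synthetic polymer throughout, so the blocker supplied neither. The relative that matters is the one in saliva, human lactoferrin, and it is already on the panel.

Action: Measure binding to transferrin and lactoferrin over the same concentration series, with the same partner immobilised in each case, and fit both curves with the same model. Express selectivity as Kd(lactoferrin)/Kd(transferrin). A large ratio indicates a preference for transferrin, although it is only approximate if the lactoferrin Kd exceeds the tested range. Test albumin at the highest concentration, and run the unselected Fab against all three proteins. Lactoferrin binding with clean negative controls points to a shared epitope, whereas albumin binding points to general stickiness.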